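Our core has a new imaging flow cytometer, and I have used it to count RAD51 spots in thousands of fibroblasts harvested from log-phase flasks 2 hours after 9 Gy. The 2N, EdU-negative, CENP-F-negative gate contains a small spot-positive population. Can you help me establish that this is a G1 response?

Events reach that gate by two routes: cells irradiated in G1, and daughters of cells irradiated in G2/M that divided before harvest. Neither large counts nor brief EdU labeling separates them.

Repeat with sham and irradiated flasks, each given vehicle or nocodazole (initially 50 ng/mL) from 1 hour before exposure until fixation, including during harvesting. Confirm that division stops and S/G2 spots still form. Exclude mitotic and 4N events, then subtract matching shams. A population that remains supports G1 recruitment, whereas one that vanishes probably inherited its damage.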